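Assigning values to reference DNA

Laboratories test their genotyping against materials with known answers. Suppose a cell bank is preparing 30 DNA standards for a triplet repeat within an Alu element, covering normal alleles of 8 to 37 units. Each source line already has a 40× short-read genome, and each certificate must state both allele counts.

Measure every standard by deep long-read sequencing of an amplicon primed in unique flanks, reserving the genomes for SNP haplotypes. Short reads seldom span the longer alleles with usable anchors, so routine callers can get most carriers wrong even when the allele fits within a read. About 3,000 nanopore reads through the repeat can support both consensus sequences, but basecalling offsets survive any depth. Keep one basecalling model for the whole panel, and confirm a subset across the size range by fragment analysis before certifying any count.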